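A microscopist scanning with a hovering pipette would naturally assume that a taller step means a thicker layer. But the pipette hovers closer over strongly charged surfaces, so a weakly charged film on a highly charged support reads too thick. Any measurement with two contributors can flatter a sample that differs in the unwanted one.

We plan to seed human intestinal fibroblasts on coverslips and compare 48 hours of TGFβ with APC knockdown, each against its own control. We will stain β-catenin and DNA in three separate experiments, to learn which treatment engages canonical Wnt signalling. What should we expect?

Nuclear staining also has two contributors: enrichment, our equivalent of thickness, and overall abundance, our equivalent of charge. Expect brighter nuclei with both treatments, which would tempt us to call both activators.

TGFβ can lift β-catenin in all compartments, including its "active" form, without driving Wnt transcription. Expect the nuclear:cytoplasmic ratio to rise with knockdown and perhaps fall slightly with TGFβ. Other labs get varying results, so verify this. We need no physical model as the microscopist might, because each cell supplies its own reference.

1. Add a whole-cell stain, and define cytoplasm as the cell minus its nucleus.
2. Subtract secondary-only background from each compartment's mean.
3. Divide nuclear by cytoplasmic signal per cell, and compare with controls within each experiment.
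4. Report both intensities beside the ratio, and check the conclusion against AXIN2 expression in matched serum.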